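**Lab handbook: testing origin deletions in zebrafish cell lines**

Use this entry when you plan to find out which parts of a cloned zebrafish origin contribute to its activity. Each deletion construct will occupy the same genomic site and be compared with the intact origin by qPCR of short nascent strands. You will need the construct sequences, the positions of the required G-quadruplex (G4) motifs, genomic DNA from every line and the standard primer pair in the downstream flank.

1. **Map each amplicon's distance from the last required G4.** Count 3′ along the G-rich strand in the edited sequence, with consistent landmarks. Identical PCR products can lie at different distances.

2. **Restore the intact construct's spacing with new primers.** This is the essential step. If 130 bp of intervening DNA is gone, move about 130 bp outward. A shortened β-globin origin in chicken DT40 cells reads about twice as strong when measured under 200 bp closer, so the standard pair can make a deletion look beneficial.

3. **Calibrate every pair on its line's genomic DNA.** Unequal efficiency can imitate a position effect.

4. **Run the standard and relocated pairs on one shortened-origin preparation.** The chicken effect isn't established in zebrafish, so don't borrow its size. A difference beyond replicate scatter means amplicon choice affects your comparison.

5. **Choose the readings to compare.** Keep the standard pair where spacing and initiation site are essentially unchanged, since it then samples an equivalent position. Wherever a deletion appreciably alters spacing, report the relocated pair.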